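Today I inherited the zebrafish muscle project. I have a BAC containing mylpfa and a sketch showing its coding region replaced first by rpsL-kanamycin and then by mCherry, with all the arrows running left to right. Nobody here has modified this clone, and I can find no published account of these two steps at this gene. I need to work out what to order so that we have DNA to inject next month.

The cassette's arrow is an untested choice. Although the cassette is temporary and brings its own promoter, its direction can decide whether bacteria maintain the intermediate. At human transthyretin, it works against the gene and fails along it. One locus cannot predict mine, so I'll build both versions together, swapping the primers' 24-base cassette-binding segments while leaving the homology arms in place. I'll keep whichever passes both junction PCRs and retains its digest and streptomycin sensitivity after retransformation and regrowth. Either way, mCherry must follow mylpfa's direction.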